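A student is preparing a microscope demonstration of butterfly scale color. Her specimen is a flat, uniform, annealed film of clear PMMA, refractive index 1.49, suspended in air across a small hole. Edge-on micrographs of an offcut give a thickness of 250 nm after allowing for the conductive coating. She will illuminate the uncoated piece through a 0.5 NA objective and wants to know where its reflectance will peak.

A hasty answer borrowed from butterfly work would put this peak too far to the red. Real scale laminae tend to show peaks and troughs 40–80 nm redward of those calculated from sections with an index of 1.56, as though they were 20–25 nm thicker. Tilt and coating do not explain that, and results differ among labs, so anyone measuring scales should check it by calibrating with paired sections and spectra. The cause is unknown, with sublayers, curvature and ridge birefringence as candidates. This specimen, however, is flat, uniform plastic of known index, so the ordinary derivation applies.

1. Light reflects from both faces of the film. For incidence angle α, the internal angle θ follows from sinα = n·sinθ.

2. The wave returning from the back face travels an extra optical path of 2nd·cosθ, where d is thickness and n is index.

3. Reflection at the front face shifts the phase by half a cycle, whereas reflection at the back face does not.

4. The waves therefore reinforce when 2nd·cosθ = (m + ½)λ, with m an integer. They cancel when 2nd·cosθ = mλ.

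5. At normal incidence, 2nd = 2 × 1.49 × 250 = 745 nm. Maxima fall at 1490, 497 and 298 nm for m = 0, 1 and 2. Only the middle one is visible.

6. The objective supplies a cone of angles. For an evenly filled aperture, the mean of sin²α is NA²/2. Since cosθ ≈ 1 − sin²α/(2n²), its mean is about 1 − NA²/(4n²), or 0.972.

7. Multiplying 497 nm by 0.972 gives about 483 nm.

She should predict a broad peak near 483 nm, with uncertainty set mainly by her thickness measurement, and apply no empirical offset.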